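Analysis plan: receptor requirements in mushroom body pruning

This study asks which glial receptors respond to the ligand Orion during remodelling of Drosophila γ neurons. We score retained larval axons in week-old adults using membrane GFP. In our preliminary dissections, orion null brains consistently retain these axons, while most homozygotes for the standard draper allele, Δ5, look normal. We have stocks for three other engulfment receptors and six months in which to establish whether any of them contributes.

The primary comparison will use a verified Draper protein null, and crosses to the other receptors will wait for its result. The Δ5 deletion reduces transcription but leaves some protein, which can be enough for most mushroom bodies to prune. Enhancement of such an allele could come from either the same pathway or a parallel one.

1. We will map each available lesion against all draper isoforms. Strong phenotypes in other tissues will not count as evidence of null status.

2. We will obtain or generate an allele that removes the coding region or disrupts an essential exon common to all isoforms. A frameshift will not qualify on sequence alone, because shorter isoforms can persist.

3. We will blot early pupal brains from wild type, Δ5 and the coding allele, including a confirmed null if available. The identity of the residual Δ5 products is unsettled, and this control will expose cross-reacting bands. We will record the antibody's epitope, since a C-terminal antibody misses N-terminal fragments. RNA measurements will not substitute for the blot.

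4. We will raise wild type, Δ5, the verified null and the orion null together and score coded brains. We will report the proportion affected, with confidence intervals, and severity grades, treating the animal as the independent unit.

5. We will confirm the scoring with Fasciclin II staining and test the null over a deficiency to exclude background effects.

6. If the draper null matches the orion null in both penetrance and severity, we will conclude that the preliminary gap requires no redundant receptor. If it remains clearly milder, we will combine each of the three candidates with the verified null.

A match will be reported as support for a shared pathway. It will neither demonstrate that Orion binds Draper nor rule out a co-receptor.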